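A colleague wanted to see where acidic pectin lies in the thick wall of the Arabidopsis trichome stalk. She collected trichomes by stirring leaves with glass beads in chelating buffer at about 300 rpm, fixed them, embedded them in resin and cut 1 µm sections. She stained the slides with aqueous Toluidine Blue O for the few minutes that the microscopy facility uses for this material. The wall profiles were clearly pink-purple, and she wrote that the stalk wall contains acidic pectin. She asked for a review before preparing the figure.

Toluidine Blue O reports only on wall material that it has reached, and in whole, unfixed trichomes the speed of staining depends on how the cells were released. Vortexed trichomes mostly turn pink-purple in five minutes. Gently stirred ones mostly stay clear or faint at that point and need about an hour, probably because they are more intact and less permeable. A brief stain of such a suspension can therefore give a false impression that pectin is missing.

Her trichomes were stirred, but she stained sections of them. The knife has exposed the wall across its thickness, so the dye has no intact cell surface to cross. The hour recommended for stirred suspensions does not carry over to sections, which have their own timing. She used the time established for her material, and her reading is sound.

She can finish the figure in the ordinary way.

1. She should dry the remaining sections onto slides, choosing profiles from several different trichomes.
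2. She should cover them with the same dye solution for the facility's usual few minutes, timing all slides alike.
3. She should rinse off the excess with water and mount in aqueous liquid, since dehydration can alter the colours.
4. She should photograph them by brightfield with constant illumination and white balance.
5. She should describe each wall profile as pink-purple, blue-green, mixed or faint, and choose images that represent the whole set.
6. She should leave out of that description any clumps attached outside the wall, which are probably leaf debris.

The legend can state that pink-purple staining indicates acidic pectin, and it should give the section thickness and staining time. It should not claim that a lack of blue-green proves the wall free of lignin, because a small amount could go unnoticed. Her pectin conclusion needs no repeat experiment and no longer incubation.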